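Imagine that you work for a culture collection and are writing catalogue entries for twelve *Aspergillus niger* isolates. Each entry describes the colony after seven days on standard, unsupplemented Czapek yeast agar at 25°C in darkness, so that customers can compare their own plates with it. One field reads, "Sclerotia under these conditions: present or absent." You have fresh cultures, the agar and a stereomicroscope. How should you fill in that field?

Grow the isolates on the standard agar, exactly as the catalogue specifies, and write down what you see.

You may recall that an absence of sclerotia can mislead in this species. A strain can stay bare on a plain medium and still be able to make them, as happens with strains that respond to 1% Triton X-100 in malt extract agar. That matters when you ask whether a strain has the capacity, or whether a mutation has removed it. If a parent and its mutant both score zero on plain plates, a defect can go unseen.

Now read our field again. It says "under these conditions," and the medium, temperature and age are all stated. The customer wants to know what an ordinary plate will look like. An isolate that makes no sclerotia on that plate is correctly described by the word "absent," whatever it might do elsewhere. Adding an inducer would give you a description of a plate that the customer isn't growing.

So the procedure is the usual one. First, prepare the Czapek yeast agar to the collection's recipe and pour plates of even depth. Second, make a conidial suspension of each isolate and inoculate labelled replicate plates in the collection's usual pattern, taking care not to scatter spores. Third, incubate them at 25°C in the dark for seven days. Fourth, examine each colony under the stereomicroscope, from centre to margin, looking among and beneath the conidial heads for firm, compact, rounded bodies. Fifth, record the result for each plate and photograph a representative colony for the entry.

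Where you find sclerotia, enter "present" and note their colour and position. Where you find none, enter "absent," and send the entry to the catalogue with its growth conditions printed beside it.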